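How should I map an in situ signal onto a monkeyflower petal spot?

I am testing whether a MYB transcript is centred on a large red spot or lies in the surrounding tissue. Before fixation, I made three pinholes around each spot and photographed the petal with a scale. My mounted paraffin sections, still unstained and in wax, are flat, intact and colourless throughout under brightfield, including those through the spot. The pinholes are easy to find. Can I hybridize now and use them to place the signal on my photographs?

A hasty overlay would put the spot's edge in the wrong place, because processing shrinks the petal and a section may cross it at an angle. Your pinholes let you allow for that, so go ahead.

There is sometimes a reason to pause before dewaxing. In snapdragon, pigment can survive embedding and vanish only during later processing, so photographing sections in wax preserves a direct reference. Retention can vary with species and protocol, however, and your sections through the spot are already colourless in wax. Dewaxing has no visible pattern left to remove. Fresh photographs with landmarks are the right reference here.

1. Keep the sections in order and record their thickness and orientation. Note which ones pass through each pinhole.
2. Dewax and hybridize normally, with a sense probe on neighbouring sections developed for the same time.
3. Photograph the signal at fixed settings, including the holes, veins and petal margins.
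4. Use those landmarks and the section order to draw each section's path on the fresh photograph. Do not adjust the path to make signal and spot coincide.
5. Measure along the epidermis and express each signal edge as a fraction of the distance between two landmarks. Transfer that fraction to the photograph, which corrects for roughly uniform shrinkage.
6. Predict the position of a vein you did not use in the mapping. The discrepancy estimates your error, and smaller offsets should be reported as unresolved.
7. Repeat in several flowers, outlining spots and signal independently and ignoring damaged cells beside the holes.

This should distinguish expression within a large spot from expression around it, although it is unlikely to locate an edge to a cell or two. Record bud stage too, since pigment may remain after transcription has stopped.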